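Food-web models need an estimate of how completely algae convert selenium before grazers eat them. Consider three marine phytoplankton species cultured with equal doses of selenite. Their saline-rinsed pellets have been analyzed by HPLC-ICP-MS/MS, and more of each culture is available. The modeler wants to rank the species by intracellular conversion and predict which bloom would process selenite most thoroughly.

A ranking from these pellets could mistake the stickiest species for the poorest converter. Selenite left on cell surfaces counts as unconverted, and that error passes into the model.

Harvest again, using three centrifugal washes in cold isotonic saline, each containing 25 mM phosphate at pH 7.5. This removes more external selenite with little loss of organic selenium. Since its generality is uncertain, examine each species' extracts across the washes for a selenite plateau and steady organic peaks. Clean rinses are insufficient. Only then rank the organic fractions, treating residual selenite as wash-resistant.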